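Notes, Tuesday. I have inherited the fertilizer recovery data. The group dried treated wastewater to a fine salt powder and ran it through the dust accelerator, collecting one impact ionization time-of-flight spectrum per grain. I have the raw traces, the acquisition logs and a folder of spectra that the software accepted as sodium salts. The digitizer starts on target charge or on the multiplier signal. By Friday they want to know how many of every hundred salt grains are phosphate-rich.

First I need to split the folder by what started each recording, and see where the phosphates fall. A trace started by arriving Na⁺ has no sodium line. On Cassini's dust analyzer, that apparently keeps phosphate grains out of the salt-rich class, while chlorides and carbonates get in on their clusters. If our software behaves likewise, my folder is already short of phosphates, and picking cleaner traces won't bring them back.

I'll call the folder's impact-triggered share f. If all k phosphates are impact-triggered, the probability of that by luck is f^k. If only most are, I'll use the binomial tail. Given a strong association, I'll take both counts from impact-triggered traces alone and quote their ratio with an exact binomial interval. With f near a third, that could almost triple the answer. The whole-folder figure will be my low estimate.

The evidence for this mechanism is slim, so I'll cut complete traces just past 23 u and reclassify them. I must also mention that I'd be overcorrecting if phosphates trigger on impact more readily.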